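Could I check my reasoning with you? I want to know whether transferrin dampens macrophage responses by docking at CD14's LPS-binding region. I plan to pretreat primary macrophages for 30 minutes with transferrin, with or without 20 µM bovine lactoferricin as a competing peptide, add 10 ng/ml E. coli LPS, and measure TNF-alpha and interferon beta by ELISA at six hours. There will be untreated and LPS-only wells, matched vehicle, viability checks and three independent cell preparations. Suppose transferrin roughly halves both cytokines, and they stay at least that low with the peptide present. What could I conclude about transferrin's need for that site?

Your reasoning needs the peptide to displace transferrin while leaving LPS signalling intact, so that successful competition restores the cytokines. Lactoferricin is unlikely to behave that way. It is a cationic, amphipathic peptide that binds lipid A and neutralises LPS. At 20 µM it is in several-thousand-fold excess, as a rough estimate, over 10 ng/ml LPS, so substantial suppression of both cytokines is likely. And if it does occupy CD14's LPS-binding region, it could obstruct LPS there too.

Cytokines would therefore stay low whether transferrin remained active or was completely displaced. Vehicle and viability controls cannot separate these cases, and you have no peptide-plus-LPS wells without transferrin.

You could conclude that transferrin reduces the response, but nothing about whether it needs that site. Add the missing wells, and expect the peptide alone to suppress. Competition is only interpretable at a dose that demonstrably displaces transferrin while leaving a good LPS response, and that dose may not exist. A better test is to measure transferrin binding to wild-type and site-mutated CD14, then check whether a transferrin variant that loses this binding also loses its inhibitory effect.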